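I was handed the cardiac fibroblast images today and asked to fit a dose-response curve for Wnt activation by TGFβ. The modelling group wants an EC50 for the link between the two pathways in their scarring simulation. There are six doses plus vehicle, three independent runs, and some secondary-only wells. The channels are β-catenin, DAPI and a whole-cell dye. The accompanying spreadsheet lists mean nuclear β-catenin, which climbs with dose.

Fitting that column would be easy, but what would the EC50 describe? Fibroblasts given TGFβ can gain β-catenin in every compartment while TCF/LEF transcription stays quiet. I could hand over an abundance curve and have it coded as a signalling link that does not exist.

I need to know whether nuclei gain more than their surroundings. I'll return to the images, subtract the DAPI mask from the cell mask to get cytoplasm, and compute (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) cell by cell. The secondary-only wells give me both backgrounds. Each dose gets one median per run, compared with that run's vehicle and plotted beside the two intensities.

Should the ratio climb along with nuclear signal, activation is plausible. Should it stay level or dip, I'll report accumulation without enrichment and withhold the parameter. I'll request APC knockdown wells with control siRNA to prove that the measurement responds.

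Published findings on this crosstalk are mixed, and I might miss a weak or brief response, so I also want a serum-matched AXIN2 time course before anyone edits the model.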